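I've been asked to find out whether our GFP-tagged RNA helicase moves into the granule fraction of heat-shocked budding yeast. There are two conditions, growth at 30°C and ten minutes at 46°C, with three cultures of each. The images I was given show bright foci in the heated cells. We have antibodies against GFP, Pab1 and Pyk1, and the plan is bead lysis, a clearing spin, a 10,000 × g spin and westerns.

Will these foci survive lysis? I would worry after mild heat, when a protein can wash out of foci even while Pab1 still pellets. That would call for crosslinking half of each culture with formaldehyde before breaking the cells. But my only stress is 46°C, which produces sturdy granules, and I am making no comparison with gentler heat. Native fractionation suits this job.

I'll follow the plan, check that Pyk1 stays soluble, and compare the helicase's pellet-to-supernatant ratio in heated and unstressed cells. Reproducible enrichment will indicate a stable association.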